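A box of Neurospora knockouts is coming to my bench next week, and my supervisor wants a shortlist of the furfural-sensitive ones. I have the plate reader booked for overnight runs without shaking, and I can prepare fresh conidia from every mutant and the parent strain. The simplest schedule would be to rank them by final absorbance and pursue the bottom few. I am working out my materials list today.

Agar has to go on that list. A knockout of this fungus can look entirely ordinary overnight in liquid while growing much worse than its parent on solid furfural medium. Ranking by absorbance would bury it among the negatives.

I need enough medium for 0, 15, 30 and 60 mM in each format, because neither a middle dose nor the highest catches every difference. I also need several days of incubator space to see colonies recover and extend. For each strain I will calculate extension rate with furfural over extension rate without, then set that beside the parent's figure. Otherwise I could mistake a generally feeble mutant for a sensitive one.

The reader should save whole curves, with blanks at each concentration, so I can judge lag apart from final growth. I will book the microscope too, for four-hour and six-hour germination counts at 0 and 30 mM, as growth measurements can overlook trouble there.

One reproducible difference anywhere earns a place on the shortlist, however normal the final absorbance looks.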